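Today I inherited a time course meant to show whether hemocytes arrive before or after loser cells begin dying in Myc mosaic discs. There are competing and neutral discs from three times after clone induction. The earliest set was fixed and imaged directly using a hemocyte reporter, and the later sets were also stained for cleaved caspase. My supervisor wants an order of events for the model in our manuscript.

I cannot date arrival from these counts, because processing selected different populations. The unwashed early discs include a fluctuating crowd of loose hemocytes. The stained discs went through many washes, which could reveal recruited cells or, if rough, remove them. An apparent onset might just mark the protocol change.

I will calibrate on neutral discs and a known recruiting condition, especially as labs disagree about this effect. After 30 minutes in 4% paraformaldehyde at room temperature, I will count reporter cells following zero through five gently rotating 10-minute washes in PBS with 0.1% Tween-20, and following the entire caspase stain. Around three or four washes should leave controls evenly low and positives populated. That difference in retention is the readout I need.

Then I will repeat every time point under the chosen conditions, staining siblings for caspase if the full stain strips hemocytes. Enlarged nuclear areas will provide a second check. I can then say when wash-resistant hemocytes appear, giving wash number, duration and agitation, although first contact in the larva could be earlier.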